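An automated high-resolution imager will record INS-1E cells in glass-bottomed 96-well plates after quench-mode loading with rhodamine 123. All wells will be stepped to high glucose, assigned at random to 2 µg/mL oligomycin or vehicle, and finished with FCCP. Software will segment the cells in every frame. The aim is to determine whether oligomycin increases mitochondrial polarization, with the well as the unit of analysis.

The primary outcome will be the change in nuclear fluorescence relative to vehicle, because oligomycin dims these cells' mitochondria and makes whole-cell masks register a spurious hyperpolarization. Mitochondrial intensity, extracted by spatial high-pass filtering, will be reported separately to show this dimming.

Nuclear masks will exclude every pixel occupied in the mitochondrial maximum projection over time, and will be applied to unfiltered, background-corrected images. If their signal decreases with glucose and increases with FCCP, we will use it for the treatment comparison. Otherwise, we will rerun the plates with calibrated TMRM.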